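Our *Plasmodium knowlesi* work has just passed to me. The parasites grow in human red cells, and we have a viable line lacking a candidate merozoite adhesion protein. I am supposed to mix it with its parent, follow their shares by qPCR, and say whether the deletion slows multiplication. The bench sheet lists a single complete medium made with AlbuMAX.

That medium alone could give me false reassurance. In *P. falciparum*, serum can expose a large ligand-knockout cost that AlbuMAX nearly hides. I don't know whether this carries across species, so I'll check directly. Each line gets two cycles alone in AlbuMAX medium and in compatible, non-immune human serum medium. Then I'll run replicate 1:1 competitions in both simultaneously, on the same blood. I'll regress ln(mutant/parent) on cycles, using this species' shorter cycle length, and compare the slopes. Their negatives are the costs, which I'll report separately for each supplement.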